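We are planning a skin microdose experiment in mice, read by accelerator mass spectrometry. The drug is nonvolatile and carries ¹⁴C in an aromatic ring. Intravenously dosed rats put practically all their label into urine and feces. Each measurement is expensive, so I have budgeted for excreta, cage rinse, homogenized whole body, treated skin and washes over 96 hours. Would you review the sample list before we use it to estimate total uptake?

Add expired air. However sensitive the spectrometer is, it cannot count carbon that has left the cage. Mice may oxidize a ring label that rats do not, and at a low skin dose, breath can carry around a quarter of what was absorbed. Support for that figure is limited, so it cannot serve as a correction. An oral mouse pilot would not set a ceiling either.

1. Keep each mouse in a sealed, flow-through glass metabolism chamber, with the site guarded against licking.
2. Pass the exhaust through two isopropanol traps followed by two 1 N sodium hydroxide traps, all on ice.
3. Replace them at 4, 8, 12 and 24 hours, then daily. Measure each separately, shortening the interval if a backup trap shows breakthrough.
4. Precipitate the CO₂ as barium carbonate, measure total carbon and isotope ratio, and subtract natural ¹⁴C using predose breath.
5. Sum excreta, rinse, body, CO₂ and exhaled volatiles, reporting treated skin separately.

Economize on traps only after a matching 96-hour dermal pilot shows negligible exhalation.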